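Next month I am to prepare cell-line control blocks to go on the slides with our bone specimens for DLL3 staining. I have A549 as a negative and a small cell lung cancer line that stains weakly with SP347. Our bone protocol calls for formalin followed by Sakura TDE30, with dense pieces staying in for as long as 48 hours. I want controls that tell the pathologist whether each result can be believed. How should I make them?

Ordinary pellets would show that the stainer worked, but they would say nothing about the acid. A day or two in TDE30 exceeds the maker's recommendation and clearly reduces the granular cytoplasmic signal in small cell lines. It can also put false staining on A549 membranes. That second effect has no numbers behind it and no second cell line, and I can't assume that either carries over to bone.

For the dense pieces I'll propose Kristensen solution, made 1:1 from 8 N formic acid and 1 N sodium formate, at pH 2.2. It costs cell blocks no detectable staining across 24–48 hours. Whichever reagent we keep, it needs the same test.

First, I'll fix both pellets in formalin for 24 hours, along with known negative and low-positive tissue. The tissue matters because the false signal might be a quirk of trypsinised A549. I won't use Cytolyt, since it lowers DLL3 staining by itself.

Second, I'll cut every sample in two. One piece skips decalcification, and its partner goes through our real protocol for the full 48 hours.

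Third, I'll run SP347 and a negative reagent control on both pieces.

Fourth, I'll compare where the stain sits and how strong it is. If a negative picks up stain, our process makes false positives, and matching reagent-control staining would steer me towards detection background. If a low-positive fades, we can't rely on weak or negative specimens.

Should TDE30 fail and the lab still want it, I'll try 1–2 hours and retest, since that may or may not solve it. For bone already given a long soak that produces false staining, my first move would be to call membrane-only results indeterminate and restain gently treated tumour. They aren't negatives, as real DLL3 sits on membranes too.

I'll approve routine scoring only if both controls come through unchanged. Failing that, we hold membranous-only, weak and negative results and ask for better material.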